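A physiologist would naturally assume that neurons freed from inhibition simply stay overactive. In the adult mouse hypothalamus, deleting an inhibitory receptor subunit can instead kill them over weeks, probably by overexciting them. Obesity credited to their activity may come from their loss.

A pharmacologist might equally trust streptozotocin to kill only insulin-producing cells, since it enters through their glucose transporter. In cultured mouse islets, a modest dose increase kills the other cells too, for reasons still unknown.

Knowing a tool's target, then, doesn't tell you how much exposure the preparation can bear.

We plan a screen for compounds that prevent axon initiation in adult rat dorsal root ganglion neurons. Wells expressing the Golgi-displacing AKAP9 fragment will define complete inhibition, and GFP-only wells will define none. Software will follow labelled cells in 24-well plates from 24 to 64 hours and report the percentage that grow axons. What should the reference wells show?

A tool chosen for its target is being left to act for days, so accumulated damage can be counted as inhibition.

| Case | Exposure | Injury is mistaken for |
|---|---|---|
| Hypothalamus | Weeks without the subunit | Altered signalling |
| Islets | Excess drug | Selective killing |
| Screen | Days of fragment | Blocked initiation |

Expect few axons, partly because neurons are dying. The benchmark will overstate specific inhibition, and a merely poisonous compound could match it beautifully.

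The fragment is suitable at about 24–36 hours, but lowers viability too far for long recordings, possibly because it builds up at the Golgi. Make the reference wells with BFP-marked CRISPR knockout instead, nucleofected before plating. In these neurons it reduces AKAP9 by 48 hours and blocks initiation through 64, so expect most to remain axonless while most controls initiate. Validate your guides by staining at 48 hours, compare survival with non-targeting wells, and have the software report deaths separately.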